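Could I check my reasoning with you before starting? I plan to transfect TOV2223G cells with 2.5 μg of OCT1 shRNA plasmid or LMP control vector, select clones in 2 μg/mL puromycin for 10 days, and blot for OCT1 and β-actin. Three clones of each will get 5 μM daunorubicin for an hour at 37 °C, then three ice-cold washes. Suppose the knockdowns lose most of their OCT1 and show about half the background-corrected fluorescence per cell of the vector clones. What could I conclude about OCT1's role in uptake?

Fluorescence after an hour reflects entry, efflux and retention together, so the first thing I would consider is efflux. Puromycin and daunorubicin are both P-glycoprotein substrates, and selection could in principle favour cells that pump out both. To explain your result, though, it would have to do so in all three knockdown clones while sparing the controls. Both groups undergo the same selection and carry a resistance enzyme that removes most of the pressure to pump, so this is unlikely.

Daunorubicin also crosses membranes passively, is quenched by DNA binding and collects in acidic vesicles. Passive entry would tend to shrink the difference between your groups, so it cannot explain the drop. Differences in cell size, DNA content or vesicle load could shift individual clones, but a consistent twofold change that tracks OCT1 loss is more than I would expect from chance clonal variation.

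An off-target effect of the hairpin would be shared by all three clones and absent from the vector controls. It would have to hit something that halves daunorubicin accumulation, however, which is less likely than the confirmed loss of a cation transporter reducing entry of a largely cationic drug. A second hairpin or an shRNA-resistant rescue would close that gap.

You could reasonably conclude that OCT1 contributes substantially to daunorubicin uptake in TOV2223G cells, with roughly half of the one-hour signal at 5 μM depending on it. The remainder could come from residual OCT1, diffusion or other carriers, so that figure is not an exact share of influx. Showing that OCT1 itself carries the drug would take initial-rate and competition measurements, but your plan is sound for establishing a role in uptake.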